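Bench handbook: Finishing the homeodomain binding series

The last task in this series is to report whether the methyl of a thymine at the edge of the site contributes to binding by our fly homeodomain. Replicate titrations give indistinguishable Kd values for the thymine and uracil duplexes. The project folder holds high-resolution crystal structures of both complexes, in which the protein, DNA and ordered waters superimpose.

1. Check whether the two complexes differ, because uracil can hide a methyl's value when the complex rearranges and compensates. These structures superimpose, so cytosine-methylcytosine comparisons and footprints are unnecessary.

2. Calculate RT ln[Kd(U)/Kd(T)], taking RT as 0.59 kcal/mol at 25 °C. The ordinary comparison applies because only the methyl has changed.

3. Carry the replicate error through, since it limits how small a contribution you could detect.

4. Report that the methyl makes no measurable contribution to binding, citing both structures so that readers can see why.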